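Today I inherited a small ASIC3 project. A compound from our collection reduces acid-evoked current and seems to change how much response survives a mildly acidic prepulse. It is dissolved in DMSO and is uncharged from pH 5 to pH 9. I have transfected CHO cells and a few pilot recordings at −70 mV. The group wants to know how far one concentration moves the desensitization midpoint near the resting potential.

The compound carries no charge in any solution I will use. That matters because the trouble with a cationic blocker such as amiloride comes from the membrane field acting on it. Positive voltage weakens amiloride's pore block and nearly removes its steady-state desensitization shift, even though its other gating effects remain. With such a drug, I would test each effect across voltage before extrapolating. A neutral molecule is not expelled in that way, and −70 mV already suits the question. The ordinary measurement at one holding potential is right.

1. I'll hold at −70 mV and use one pipette solution and one calcium concentration throughout, since calcium affects the channel's pH sensitivity.

2. I'll interleave compound and vehicle recordings on the same days, with equal DMSO, so that drift between batches cannot pass for a drug effect.

3. From pH 8, I'll condition for 20 seconds and then test at pH 6. The compound goes only in the conditioning solution, to limit direct inhibition of the test response. Between sweeps, I'll allow full recovery at pH 8 and check a reference response for rundown and washout.

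4. I'll cover the range from full availability to full desensitization, with points about 0.1 units apart through the steep part.

5. I'll repeat a point near the midpoint with longer conditioning. If the response changes, I'll lengthen conditioning for both groups.

6. I'll normalize each cell's peaks to its maximum under the same treatment and fit 1/[1 + 10^(n(pH50 − pH))], letting the slope n vary.

7. I'll subtract the compound midpoint from the vehicle midpoint and calculate a confidence interval across cells. A positive difference means that more acid is needed to desensitize the channels.

That difference, reported with the concentration, calcium level and holding potential, answers the group's question. I can make up the solutions tomorrow.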